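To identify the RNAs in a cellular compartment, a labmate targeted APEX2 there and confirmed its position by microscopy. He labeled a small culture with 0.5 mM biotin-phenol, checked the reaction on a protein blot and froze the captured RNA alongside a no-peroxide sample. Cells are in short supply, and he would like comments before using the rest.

The most valuable change is to label with 5 mM biotin-aniline. His present conditions are reasonable with abundant cells, but the dose was developed for proteins and limits RNA yield. Either probe recovers more at 5 mM, yet biotin-phenol then picks up substantially more distant RNA, while biotin-aniline shows no evident loss of specificity. His protein blot would favor the wrong probe.

He should proceed as follows.

1. Keep the existing construct unless recloning anyway. The L242F variant offers up to about twice the RNA, but its slight cytoplasmic bias calls for fresh imaging.
2. Give parallel cultures 0.5 or 5 mM biotin-aniline in medium for 30 minutes at 37°C. This incubation should have little effect on survival.
3. Start the reaction with 1 mM hydrogen peroxide. After 10 seconds, quench three times using 10 mM ascorbate, 10 mM azide and 5 mM Trolox.
4. Harvest RNA at once, as the complete reaction is toxic. Treat with DNase, reserve some input and enrich on streptavidin.
5. Assay a resident transcript and a distant one by RT-qPCR. Calculate percent recovery as 100 × k × 2^(Ct_input − Ct_enriched). Provided equal cDNA fractions are assayed, k is the input RNA mass reverse transcribed, divided by the pulldown RNA mass, divided by the fraction of eluate reverse transcribed.
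6. Divide resident recovery by distant recovery to obtain specificity. Continue with 5 mM if yield improves and specificity is maintained.
7. If the compartment is open to cytosol, sequence a cytosolic enzyme control labeled identically. A no-peroxide sample cannot exclude labeled bystanders. Derive the enrichment cutoff from an ROC curve of known residents and nonresidents.
8. Validate new hits by single-molecule FISH.

The dose check matters because the evidence is confined to HEK293T cells, and the direct RNA dose evidence to L242F. His gain may differ, 5 mM may not be optimal, and extra RNA need not reveal additional transcripts.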